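The ALPS index is meant to estimate, from an MRI scan, how freely water moves alongside the brain's blood vessels. Nerve fibres running in the same direction add to the signal, so a region rich in them scores high for an unrelated reason. Any measurement fed by two sources can credit one with the other's contribution.

Consider a case from inhalation research.

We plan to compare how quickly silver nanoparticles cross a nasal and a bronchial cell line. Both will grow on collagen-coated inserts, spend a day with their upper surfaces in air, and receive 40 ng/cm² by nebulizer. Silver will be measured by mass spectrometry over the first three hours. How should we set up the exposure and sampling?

Arrival time covers a whole journey, of which only one stage interests us. When the other stages differ between groups, that stage gets the blame. Here the unwanted contributor, like the fibres, is part of the specimen: each line builds its own surface liquid. A deeper layer dilutes particles and lengthens their path, so its cells may seem slower. This is a plausible explanation for gold on alveolar cells, and a suspicion to check with silver.

Measure the depth before exposure. Reserve about ten spare inserts per line and pipette off their liquid without rinsing. Depth in µm is 10 × volume (µL) / area (cm²); below about 10 µm, use confocal imaging. After exposure, assay two apical rinses separately from cells and basal medium, both early and at 24 hours. Suspect the liquid if the deeper culture holds silver on top for longer and then catches up.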